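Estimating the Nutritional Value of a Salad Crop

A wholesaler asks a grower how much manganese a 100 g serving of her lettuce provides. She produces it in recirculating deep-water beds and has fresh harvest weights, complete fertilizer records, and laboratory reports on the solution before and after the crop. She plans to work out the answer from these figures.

Such figures arise from plant uptake together with any other process that removes dissolved manganese. The portion never found in the crop varies from zero to over half, even with chelated fertilizer, and cannot simply be assigned to roots. Her records thus set only a ceiling, which no fixed deduction can turn into a food value.

She should weigh, dry, reweigh and analyze representative edible leaves, both young and mature. Manganese per serving is the sum of each leaf class's dry mass in that serving times its measured concentration.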